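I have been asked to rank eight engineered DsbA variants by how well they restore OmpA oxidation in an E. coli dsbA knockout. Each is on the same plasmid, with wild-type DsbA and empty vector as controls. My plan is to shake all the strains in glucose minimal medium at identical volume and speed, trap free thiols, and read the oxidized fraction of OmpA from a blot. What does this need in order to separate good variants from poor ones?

Above all, I need a low baseline, and flasks will not give me one. In aerated cultures, OmpA stays substantially oxidized with no DsbA at all. My ranking would be squeezed into the gap between a high empty-vector signal and the wild-type control, where a feeble variant could look respectable. Identical shaking just gives every strain the same high baseline.

Much of that background depends on oxygen during growth, so I should also grow every strain in a 15 mL screw-cap tube filled completely. I will harvest both sets straight into ice-cold trichloroacetic acid, 10% (w/v) final, then lyse and trap them identically on the open bench.

Each variant gets scored against controls from its own oxygen condition, using oxidized fractions:

Rescue = (variant − empty vector) / (wild-type DsbA − empty vector).

I cannot assume how much range I will gain in our strain background, so the two controls go first, in duplicate, in tubes and flasks. If the tubes pull them further apart and the wild-type control stays oxidized, I will rank all eight on their tube scores.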